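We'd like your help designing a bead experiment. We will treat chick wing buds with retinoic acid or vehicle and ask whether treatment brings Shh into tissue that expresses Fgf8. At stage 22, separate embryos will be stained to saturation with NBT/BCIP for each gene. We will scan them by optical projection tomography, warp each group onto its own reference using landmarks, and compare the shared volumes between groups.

Your controls would already show false overlap, because dark Fgf8 stain maps from the ridge into Shh-expressing mesenchyme. A difference in shared volume therefore wouldn't demonstrate new coexpression.

In both groups, switch Fgf8 to fluorescent tyramide: glutaraldehyde-free fixation, anti-DIG peroxidase, then an Alexa Fluor 568 kit in whole-embryo volumes. Ridge localisation is sharper with this at stage 24, possibly in part because of stage.

Since warping still confuses layers in contact, hybridise sections from treated and control buds too. Claim induced coexpression only if treated sections show both transcripts together within one layer.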